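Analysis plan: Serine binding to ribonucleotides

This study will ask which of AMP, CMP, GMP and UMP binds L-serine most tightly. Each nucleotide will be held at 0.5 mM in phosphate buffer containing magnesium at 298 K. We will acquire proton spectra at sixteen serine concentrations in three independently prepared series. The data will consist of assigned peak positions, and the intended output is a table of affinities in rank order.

Our central measure will be to compare protons within each nucleotide before comparing nucleotides. AMP's protons can give different apparent constants with glycine and aspartate, sometimes enough to overturn an order. We will check whether this extends to serine, which a single reporter peak could not reveal.

1. We will follow all resolved, nonexchanging protons, aiming for two or more per nucleotide. Each will be fitted to δ = δ₀ + Δδmax·L/(Kd + L), with L denoting serine concentration. The quadratic equation will replace this unless Kd lies far above 0.5 mm total nucleotide, expressed in millimolar units. No rank will rest solely on straight lines, which fix only Δδmax/Kd.

2. Matched serine-free replicates will provide the noise estimate. We will graph every log Kd and its bootstrap confidence interval against that proton's greatest observed shift change, flagging saturation. This will show whether discrepancies are limited to poorly constrained curves, but will not identify their cause.

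3. If large, saturating shifts yield incompatible constants, we will tabulate them by proton, since they might reflect distinct processes. We will also check pH, magnesium and chemical shift referencing.

4. If the constants are compatible, or only small or nearly linear shifts deviate, we will rank by one shared Kd per nucleotide. Every proton will retain its own δ₀ and Δδmax, and the per-proton spread will accompany the result. Unfiltered estimates will not be averaged. Shared fitting favors larger, more reliable shifts and has support from cyclodextrin and protein work, although its accuracy for amino acid–nucleotide binding is not established.

5. We will recalculate the ranking with each proton excluded. An exclusion leaving no well-constrained curve will count as uninformative, and we will state that the estimate depends on one proton.

Any order reversed by an informative exclusion will be reported as probe-dependent, with the responsible proton named, and tested by another technique before further use. We will conclude that serine prefers a nucleotide only where the difference is greater than its uncertainty and persists under all informative exclusions.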